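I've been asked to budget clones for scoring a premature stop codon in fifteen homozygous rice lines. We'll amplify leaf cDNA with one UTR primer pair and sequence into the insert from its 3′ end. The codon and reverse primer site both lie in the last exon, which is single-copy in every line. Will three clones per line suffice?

A few clones from one amplification make me pause, because unequal recovery can hand the majority to a minor sequence. Single-cell probe assays have a comparable weakness, with genes reading low when their probes work poorly, possibly through weak binding.

Here, duplicated first exons with different 5′ UTRs could amplify unequally, and my forward primer would then determine which beginning I saw. That may well happen. To change my answer, though, the competing transcripts would have to differ at the scored codon. They all take it from the same single-copy, homozygous exon, so whichever wins gives the same call.

I'll keep the one primer pair and budget 45 clones. Three per line lets me outvote an occasional polymerase error, and I'll record each line's consensus as stop or no stop at that position.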